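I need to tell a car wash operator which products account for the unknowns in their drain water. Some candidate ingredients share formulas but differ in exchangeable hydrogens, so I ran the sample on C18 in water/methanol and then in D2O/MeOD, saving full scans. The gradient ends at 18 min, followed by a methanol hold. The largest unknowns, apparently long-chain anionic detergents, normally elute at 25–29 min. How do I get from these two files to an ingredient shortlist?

Most people would pair peaks at equal retention times and filter ingredients by mass shift. Here that risks losing your main unknowns, because long-tailed surfactants in the hold can elute up to about 10 min earlier in D2O/MeOD, sharpening near the gradient's end. Match all hold peaks from 16 min to beyond their normal times, checking 18–21 min first, and use that window for any new MS/MS. Confirm by accurate mass, fragments and homologue patterns before excluding ingredients. Evidence across columns is lacking, so test a late surfactant standard in both eluents.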